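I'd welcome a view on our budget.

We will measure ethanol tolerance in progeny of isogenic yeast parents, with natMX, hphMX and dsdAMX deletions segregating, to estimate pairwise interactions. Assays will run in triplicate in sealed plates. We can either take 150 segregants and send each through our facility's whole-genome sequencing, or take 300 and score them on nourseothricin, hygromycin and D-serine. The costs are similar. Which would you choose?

Background variation is the common objection to a smaller panel, but your isogenic parents leave little of it to average out.

The real difference is that one design observes the grouping variable directly, while the other infers it. Extra samples reduce scatter, but they cannot remove bias from faulty labels, because the new samples are mislabelled just as often.

In the larger design, the vulnerable labels come from D-serine. Random, symmetric mistakes in a tenth of strains would cut that locus's interactions by about a fifth. Mistakes related to fitness could create interactions. You would have narrower intervals around the wrong values.

Take the 150. Scoring dsdAMX on plates can be much less reliable than scoring antibiotic resistance, for reasons still unknown. Evidence on the rate is sparse, and neither control strains nor an even segregation ratio will reveal yours, so this locus needs molecular confirmation in every strain. Sequence the very stocks you will assay, with enough depth to see each cassette and the absence of the gene it replaces. Analyse those calls and leave ambiguous ones missing. With all progeny sequenced, additional PCR is unnecessary.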